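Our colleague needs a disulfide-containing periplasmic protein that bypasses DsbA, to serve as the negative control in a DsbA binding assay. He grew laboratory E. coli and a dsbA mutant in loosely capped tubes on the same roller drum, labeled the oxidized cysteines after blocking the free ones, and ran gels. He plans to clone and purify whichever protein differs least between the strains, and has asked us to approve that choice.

The choice should wait, because this screen could hand him a real substrate as his negative control. Rolled cultures are well aerated, and some proteins that normally use DsbA become oxidized without it, probably by air. If that takes minutes while doubling takes an hour, most molecules carry their disulfides in either strain. Sharing a drum does nothing to prevent this. He should repeat the comparison with oxygen restricted.

1. Grow both strains at 37 °C in MOPS-glucose in **completely filled, sealed 15 mL screw-cap tubes**, with an aerated pair beside them. This is the change that matters most.
2. Start thinly, so that most protein is made after oxygen drops. An OD600 of 0.01–0.02 without shaking is sensible, though untested. Monitor spare tubes and leave the harvest tubes shut.
3. Harvest at OD600 0.4, or sooner if growth is flattening. Immediately pipette 1.8 mL into 200 µL of ice-cold 100% (w/v) TCA, and leave it on ice for at least 20 minutes.
4. Block, reduce, label and run gels as before. Scale label and stain to EF-Tu, GapA, AhpC and GroEL. Scaling to total label would shrink the differences, because substrates carry much of it.
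5. Calculate label per protein, and divide wild type by mutant within each condition. Reject as a control anything reproducibly at or above 1.5. Also set aside spots that vanish in the mutant, which may be degraded substrates.
6. Check OmpA. It should stay oxidized in the wild type, lose some label in the aerated mutant, and lose far more in the sealed mutant. Otherwise, look for bubbles, oxidants in the medium or oxidation during handling.

That check matters because the supporting evidence is narrow and filled tubes are not strictly anaerobic. They also alter metabolism. A protein that stays oxidized in the mutant under both conditions is a much better candidate to purify, although he must still confirm that it does not bind DsbA.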